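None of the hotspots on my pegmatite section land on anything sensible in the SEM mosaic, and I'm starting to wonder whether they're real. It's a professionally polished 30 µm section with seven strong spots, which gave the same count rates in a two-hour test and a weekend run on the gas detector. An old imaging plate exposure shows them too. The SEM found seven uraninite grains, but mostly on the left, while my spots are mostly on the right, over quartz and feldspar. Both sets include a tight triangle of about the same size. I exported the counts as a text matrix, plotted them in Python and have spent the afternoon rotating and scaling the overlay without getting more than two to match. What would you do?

I'd flip the autoradiograph left to right. Your spots are almost certainly real, since they give steady rates and appear on two independent detectors. Seven spots, seven uraninite grains and a similar triangle on opposite sides strongly suggest a mirror image, which no rotation or scaling can fix. Those operations can always match two points, which is just where you got stuck.

The likeliest source is the plotting. Matplotlib's imshow puts row zero at the top by default, whereas the export may count from the bottom, and swapping rows and columns also mirrors the image. Alternatively, the detector's coordinates may show the section as though seen through the back of the slide. Whichever it is, apply np.fliplr to the matrix once and then rotate as needed. Don't flip both axes, since that only gives a 180° rotation.

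Set the scale from the known pixel sizes and use the triangle to work out which spot belongs to which grain. Then fit the rotation and translation using the centroids of three or four widely separated pairs, keeping the others as a check. These should land within about the detector's resolution, typically tens of micrometers for alphas, although the spots will look larger than the grains.

If the pairing is still unclear, compare the distances between spots with those between grains, since reflection leaves them unchanged. If the match is good in the middle but drifts toward the edges, check for unequal pixel dimensions or SEM stitching errors and try an affine fit. Registering both images to a flatbed scan of the section will show which is distorted.

Once it matches, put the flip in your import script and check any earlier maps made the same way. Keep this section as an orientation standard, too, because seven strong spots in an asymmetric pattern are ideal for the job.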